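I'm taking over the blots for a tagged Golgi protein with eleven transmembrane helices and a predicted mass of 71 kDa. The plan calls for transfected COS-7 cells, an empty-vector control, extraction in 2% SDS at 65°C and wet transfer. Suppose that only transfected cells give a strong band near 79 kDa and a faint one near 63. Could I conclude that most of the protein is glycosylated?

Antibody cross-reaction is the usual worry, but a blank control lane would dispose of it. What bothers me is assuming that a forceful step merely reveals what was there. Such steps can assemble new species, making one form look like several. Electrospray does this with certain bacterial surfactants, which appear with an extra sugar, probably acquired in the ion source.

My counterpart to that source is the extraction. Multipass proteins put straight into SDS and heated, even to 65°C, can mostly become a discrete aggregate running about 25% above the monomer. The 79 could be that. And because these helices bind SDS unusually, the 63 could be fully glycosylated monomer. Their ratio would then describe my handling.

So no conclusion yet. I'll extract membranes from the same cells overnight at 4°C in 1% dodecyl maltoside, denature overnight at room temperature, and compare lanes. If signal moves from 79 to 63, the upper band is probably aggregate. Only then will I try Endo H and PNGase F on gentle extract denatured at 37°C, alongside a mock digestion.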